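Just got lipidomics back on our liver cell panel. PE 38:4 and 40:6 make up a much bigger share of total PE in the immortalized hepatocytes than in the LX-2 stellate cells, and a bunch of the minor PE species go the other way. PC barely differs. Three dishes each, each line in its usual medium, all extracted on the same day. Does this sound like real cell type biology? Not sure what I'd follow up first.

It could be, but first check which hepatocyte line you have. If it is the SV40 large T line called IHH, my first bet is plasmalogen deficiency. IHH lack PEX7, the receptor that imports alkyl-DHAP synthase into peroxisomes for ether lipid synthesis. Cells short of plasmalogens tend to compensate with polyunsaturated diacyl PE, while PC changes little.

For other lines, my first bet is the media. PE 38:4 and 40:6 usually carry arachidonic acid and DHA, which cultured cells get largely from serum. LX-2 are often kept in 2% FBS and hepatocyte lines in 10%, sometimes with insulin and dexamethasone, which also affect desaturation. PE is richer in these fatty acids than PC, so it can shift while PC barely moves.

Before growing anything, look at the data as pmol per mg protein or relative to total PC. The minor species may only be falling as percentages because two big ones rose. Check their identities too: more 34:1, 36:1 and 36:2 in LX-2 would fit a limited polyunsaturated supply, as would Mead acid if you can get a fatty acid profile. Look at ether PE (PE-P and PE-O) separately. If it is scarce in the hepatocytes, measure plasmalogens against control skin fibroblasts (HepG2 can be very low themselves) and blot for peroxisomal thiolase, which also needs PEX7. Finding only its larger precursor points to an import defect rather than hepatocyte biology.

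Otherwise, the first experiment I'd do is to grow both lines in both media for about a week, using one serum lot. Harvest at matched confluence, 24 hours after the last feed, and submit a sample of each complete medium. Use three separate passages, because parallel dishes mostly measure handling variation. If either line dislikes the swap, keep its base medium and just match the serum. Extra serum can change LX-2 activation, so save a well for ACTA2 and COL1A1 qPCR.

If the profile follows the medium, you have your explanation. If the gap persists, confirm the acyl chains by negative mode MS/MS, then feed both lines about 5 to 10 µM deuterated arachidonate or DHA on BSA for a few hours. Different incorporation into PE relative to PC points towards remodelling, making ACSL4 and LPCAT3 good candidates for 38:4. Similar incorporation would send me to FADS1, FADS2, ELOVL2 and ELOVL5. Even then, I'd call it a difference between two lines until it holds in primary cells or a second line of each type.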